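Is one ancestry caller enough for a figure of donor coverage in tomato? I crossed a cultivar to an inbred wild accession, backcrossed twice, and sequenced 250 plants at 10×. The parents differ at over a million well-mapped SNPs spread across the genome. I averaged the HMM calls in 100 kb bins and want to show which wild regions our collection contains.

A hasty verdict that 100 kb is too fine would make you discard a sound map. That worry belongs to rare ancestry from thousands of generations back, whose tracts are so short that callers miss many, particularly where recombination is high. Different programs then draw different local patterns.

Your plants are only two backcrosses from the F1. Their donor segments typically run for tens of centimorgans and cover thousands of diagnostic SNPs, so they are easy to detect even on highly recombining chromosome arms. One caller is enough.

Apply your normal depth and missingness filters, and look over a few plants' calls against their raw genotypes. For each bin, divide the number of donor copies by twice the number of plants scored. Without selection, the genome-wide mean should be near 12.5%. Plot those frequencies and mark bins with no carriers, keeping them distinct from bins with no data. Adjacent bins will look alike because they share the same long segments, which is fine for a coverage figure.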